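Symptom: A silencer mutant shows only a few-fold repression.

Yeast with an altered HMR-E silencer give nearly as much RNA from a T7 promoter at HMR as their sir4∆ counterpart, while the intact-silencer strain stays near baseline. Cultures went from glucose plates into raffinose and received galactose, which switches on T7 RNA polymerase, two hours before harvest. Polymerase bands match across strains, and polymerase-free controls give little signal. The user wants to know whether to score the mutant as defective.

The cells first met galactose two hours before harvest. That matters because weak repression can be misleading when cultures have made T7 polymerase for many generations. Even normal silent chromatin leaks under such long exposure, and the remedy is to grow in raffinose and sample soon after induction. These cultures were already handled that way, and the quiet intact-silencer strain confirms that normal protection was holding at harvest.

Score the mutant as defective, using the samples you have.

1. Normalize reporter RNA to the control transcript in each culture.
2. Divide the normalized sir4∆ value by the value for the matching SIR+ strain, separately for the altered and intact silencers.
3. Give both ratios with their variation across independent cultures, and label them as two-hour measurements.
4. If the intact-silencer signal is below the detection limit, state its repression as a lower bound.

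There is no need to change the induction. The altered silencer protects the promoter poorly, although this assay cannot say whether the lost protection acted on polymerase binding or on a later step.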